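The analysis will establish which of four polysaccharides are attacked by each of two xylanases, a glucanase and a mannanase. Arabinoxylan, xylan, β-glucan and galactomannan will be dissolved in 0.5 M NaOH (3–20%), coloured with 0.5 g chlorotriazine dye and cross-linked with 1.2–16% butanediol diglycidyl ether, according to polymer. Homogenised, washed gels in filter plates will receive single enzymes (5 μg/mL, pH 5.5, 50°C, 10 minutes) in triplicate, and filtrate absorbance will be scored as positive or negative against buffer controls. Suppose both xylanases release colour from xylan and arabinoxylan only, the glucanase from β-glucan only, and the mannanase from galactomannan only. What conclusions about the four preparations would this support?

Suppose our tidy pattern were misleading even though the buffer wells stayed clear. What could those blanks miss? The first candidate is that dyeing and cross-linking made a gel indigestible, giving false negatives, especially as the recipes differ between polymers. But every gel releases colour with at least one enzyme, and every enzyme works on at least one gel. Neither an inert substrate nor a dead enzyme can explain our negatives.

Could the positives come from the wrong polymer or a contaminating enzyme? Substantial contamination should give us colour in unexpected combinations, and we see none. Both xylanases attacking arabinoxylan is expected, because it shares xylan's β-1,4-xylose backbone.

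That leaves sensitivity. Ten minutes at 5 μg/mL could miss a weak side activity, and enzymes that only trim ends or side groups would release little dyed material. The alkali also removes any native acetyl groups. These points would matter if we claimed absolute purity or predicted rates on native cell walls, but they do not overturn a positive-or-negative screen for backbone cleavage.

We can conclude that all four dyed, cross-linked preparations remain digestible and distinguish the expected enzyme classes. Correspondingly, the two xylanase preparations attack xylan and arabinoxylan, the glucanase attacks β-glucan, and the mannanase attacks galactomannan, with no detectable cross-activity under these conditions. Because dye loading and cross-linking differ, we should keep the comparison between polymers qualitative, as planned.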